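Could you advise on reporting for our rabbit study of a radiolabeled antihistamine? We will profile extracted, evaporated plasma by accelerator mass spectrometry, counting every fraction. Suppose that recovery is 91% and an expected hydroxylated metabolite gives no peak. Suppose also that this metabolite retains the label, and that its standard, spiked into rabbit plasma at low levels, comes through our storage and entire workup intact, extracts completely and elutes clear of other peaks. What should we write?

You can read this profile in the ordinary way. A missing peak is misleading when an unstable metabolite may not reach the detector, or when another peak covers it, and overall recovery cannot exclude either problem. Your spiked standard supplies the evidence that matters: this compound survives storage and preparation, is fully extracted and has a clear retention time. It also carries the label, and you count every fraction, so a measurable amount would register. Report the metabolite as below the detection limit in rabbit plasma, state that limit and finalize your list.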